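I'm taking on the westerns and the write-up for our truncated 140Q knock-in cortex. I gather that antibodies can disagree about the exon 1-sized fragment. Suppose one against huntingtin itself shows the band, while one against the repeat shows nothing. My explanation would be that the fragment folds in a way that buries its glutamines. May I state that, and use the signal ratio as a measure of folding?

No, I can't do either. In these mice mEM48 detects a fragment that 1C2 can miss, but masking by conformation is only a possibility. Greater mEM48 sensitivity would produce the same pattern, so the ratio cannot establish folding.

As labs get differing results, I'll verify my band in young cortex on nitrocellulose, requiring a match to a repeat-matched exon 1 control and a clear wild-type lane. I'll measure the fragment with mEM48, report what each antibody detects, and keep both explanations for the discussion.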